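A chemist timing how clean plastic soaks up a pollutant would naturally assume that the fitted curve must start at zero. Yet uptake often begins with a burst, and a single exponential pinned to zero accommodates it by exaggerating the rate constant. The exaggeration varies among plastics, so even their ranking can reverse.

An assumption built into a model can thus resurface as a finding, and applying it to every sample doesn't make the error cancel.

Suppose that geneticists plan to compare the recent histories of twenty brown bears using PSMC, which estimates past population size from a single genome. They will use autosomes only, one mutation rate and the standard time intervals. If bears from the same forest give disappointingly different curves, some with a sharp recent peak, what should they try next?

The intervals are their pinned starting point, and the population sizes are their rate constant. Forcing one size onto a changing stretch of history probably pushes error into a recent estimate, suggesting a boom that never happened.

The chemist can free the starting point, but here the resemblance weakens. Splitting PSMC's first interval removes false peaks in some genomes and creates them in others, possibly because each smaller interval holds less information. The evidence comes from one mammal species, and doesn't say how often this happens.

The team should therefore run each bear under the unsplit pattern, `4+25*2+4+6`, and both split ones, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`. A spike that vanishes under any of them is probably an artifact. For each genome, they should select and report the pattern that minimizes isolated spikes, and claim recent differences between bears only if these also appear under a shared pattern.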